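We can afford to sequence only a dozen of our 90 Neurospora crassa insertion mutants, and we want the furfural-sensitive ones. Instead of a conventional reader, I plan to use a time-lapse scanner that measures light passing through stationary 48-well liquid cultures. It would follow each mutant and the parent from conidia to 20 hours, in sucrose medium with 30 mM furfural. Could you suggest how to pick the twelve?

Grow all 90 on furfural agar as well as in the scanner before you choose. Your instrument still measures early growth in stationary liquid, where a Neurospora mutant can pass for its parent despite a substantial defect on agar. One suspicion is that those early readings say little about sustained hyphal extension, though I'd as readily bet that the defect needs the tougher stress a given dose imposes on agar.

Expand both formats to 0, 15, 30 and 60 mM. A single concentration misses differences that appear only at another. From the scanner, extract lag and final growth separately. On agar, note the lag, then mark colony fronts over several days so that you capture extension after recovery. Divide treated by untreated rate for each mutant and compare with the parent's ratio, which allows for naturally slow growers.

Also count germinated conidia after four and six hours, with and without 30 mM. Repeat the apparent hits, then sequence the twelve with the clearest reproducible sensitivity, whichever measure revealed it, and store the other hits.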